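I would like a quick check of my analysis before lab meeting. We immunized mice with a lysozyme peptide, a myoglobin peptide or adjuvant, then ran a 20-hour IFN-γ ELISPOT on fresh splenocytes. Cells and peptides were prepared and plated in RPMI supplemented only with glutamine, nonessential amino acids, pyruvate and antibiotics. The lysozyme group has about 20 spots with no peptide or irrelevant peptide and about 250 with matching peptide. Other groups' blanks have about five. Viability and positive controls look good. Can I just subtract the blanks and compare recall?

No-peptide wells measure responses to the medium as well as spontaneous secretion. That matters with proprietary media, whose ingredients can stimulate a single immunization group and call for a comparison against base RPMI. Your cells were already in base RPMI with no added protein, for under 24 hours, so that concern does not apply.

Go ahead as planned. Subtract each mouse's mean no-peptide count from its mean matching-peptide count, then compare groups with the mouse as the unit. Show the blanks alongside those differences. You do not need a second medium.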